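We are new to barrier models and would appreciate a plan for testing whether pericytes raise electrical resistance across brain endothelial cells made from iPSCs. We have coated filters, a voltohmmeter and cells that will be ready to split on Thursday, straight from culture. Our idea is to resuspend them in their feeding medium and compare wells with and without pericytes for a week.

On Thursday, supplement the whole endothelial suspension with 10 µM Y-27632. People often save this ROCK inhibitor for thawing, but newly split cells also benefit as they settle. On Friday, 24 hours later, feed above and below the filters without it, then begin co-culture.

Skipping the supplement can cost your baseline roughly half its resistance. Because pericytes reverse that setback, you could credit them with tightness the endothelium reaches unaided when plated well. How widely this holds is uncertain, so include an unsupplemented pair of groups to check your cells.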